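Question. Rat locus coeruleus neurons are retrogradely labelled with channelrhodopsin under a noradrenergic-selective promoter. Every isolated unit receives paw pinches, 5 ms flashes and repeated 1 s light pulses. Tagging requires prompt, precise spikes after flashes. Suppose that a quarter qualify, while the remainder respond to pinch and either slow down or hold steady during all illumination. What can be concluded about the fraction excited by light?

Model answer. A fixed entry requirement undercounts whenever some true cases cannot meet it. Thus a spacecraft dust analyser probably undercounts phosphate-rich ice grains when recordings omit the sodium line used to classify them.

The equivalent here would be weakly expressing cells that fire only under long pulses. They would deserve tags, since noradrenergic activation appears to inhibit neighbours, although results are mixed and labs tagging such cells should check that locally.

That loss requires slow responders among the rejects. Here every reject received full seconds of light, and none accelerated. The timing rule therefore discarded no light-excited unit.

Keep the labels and report that a quarter of recorded units were excited. As always, incomplete labelling means that untagged cells may still project to the target.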